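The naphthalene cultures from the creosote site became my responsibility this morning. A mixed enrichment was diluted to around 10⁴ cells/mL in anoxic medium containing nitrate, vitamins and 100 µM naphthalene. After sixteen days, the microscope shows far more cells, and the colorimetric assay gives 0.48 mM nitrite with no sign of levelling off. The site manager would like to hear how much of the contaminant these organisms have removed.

On paper, naphthalene supplies 48 electrons, enough for 24 nitrite, which would mean 20 µM removed. But that assumes naphthalene supplied the electrons, and nothing here shows it did.

In heavily diluted benzene enrichments, other community members can grow and generate this much nitrite before degradation begins. They seem to live on additives such as vitamins. My cultures have the same ingredients for that problem, although I don't know that naphthalene communities behave identically. For now, I'll tell the manager that the cultures respire nitrate and may well have removed no naphthalene.

To get a defensible figure, I need to do the following.

1. I'll measure naphthalene itself by gas chromatography across many replicates. This matters most. Uninoculated bottles will reveal sorption and evaporation, naphthalene-free bottles will reveal background respiration, and vitamin-free bottles will test the suspected donor.

2. I'll pair each measurement with nitrate and nitrite, plotting nitrite against nitrate used and naphthalene against nitrite. With benzene, degradation can coincide with nitrite slowing and dropping below one per nitrate. I'll look for such a change here and check whether naphthalene loss accompanies it.

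3. I'll pool results by extent of removal, because bottles of equal age could be at quite different stages.

4. I'll estimate each candidate degrader's abundance as total cells times its 16S fraction, corrected for copy number. Overall growth could belong entirely to bystanders.

5. I'll total the accepted electrons, assuming denitrification, as twice the nitrite formed plus five times the consumed nitrate that isn't present as nitrite. After deducting the naphthalene-free value, I'll compare that with 48 per naphthalene lost, leaving room for biomass.

Simply subtracting control nitrite and dividing by 24 won't do, because any nitrite reduced further would make me undercount removal. And if the controls without naphthalene turn just as pink in the assay, I'll attribute the early signal to other donors.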